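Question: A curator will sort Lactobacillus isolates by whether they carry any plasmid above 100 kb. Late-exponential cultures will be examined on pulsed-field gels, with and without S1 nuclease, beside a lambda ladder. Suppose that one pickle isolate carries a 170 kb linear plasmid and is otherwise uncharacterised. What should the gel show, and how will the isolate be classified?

Model answer: The plan reads a band in a sample of unknown composition, where molecules of equal mobility would be indistinguishable. Indeed, a circle near 170 kb might remain in the untreated well and merge with the linear plasmid once S1 opens it. Anyone counting plasmids would then find one too few.

The curator, however, asks only whether any large plasmid is present. Overlap could turn two into an apparent one, but cannot turn one into none. The classification is the same with or without a hidden circle.

Expect a band near 170 kb in both lanes, because linear DNA enters the gel without treatment. The curator should read its size from the ladder, score the isolate as positive and proceed to the next.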